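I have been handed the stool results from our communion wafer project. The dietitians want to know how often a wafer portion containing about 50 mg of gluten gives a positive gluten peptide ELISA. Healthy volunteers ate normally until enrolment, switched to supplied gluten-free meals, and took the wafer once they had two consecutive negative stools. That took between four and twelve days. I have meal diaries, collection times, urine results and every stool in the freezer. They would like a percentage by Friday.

My first question is what else could make these stools positive. A normal diet supplies grams of gluten, so the wafer is really a second dose. Peptides from gram amounts can vanish for several days and reappear a week or more after the meal. Two negatives therefore don't prove clearance. Nor can I sort sources by concentration, because a late rebound can look just like a fresh 50 mg.

I'll have every stool homogenised and tested in at least two aliquots, since peptides may be unevenly distributed. I'll check the urine results for dietary slips, remembering that they can miss small ones.

Then comes the part that decides the answer. I'll time each positive from both the last normal meal and the wafer, allowing 0.5 to at least 8 days for the meal and 0.5–3 days for the wafer. Only positives inside a single window get attributed. Someone who took the wafer on day five and was positive only on day six becomes "indeterminate, possible carryover". The timing fits the wafer, but I can't exclude delayed excretion. Eight days is a minimum based on thin evidence from capsules, so I'll also flag positives just beyond it.

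Friday's report will need two percentages, one counting indeterminate volunteers as detected and one as undetected. If everybody's windows overlap, I'll say that we cannot isolate the wafer.

To measure carryover, I need volunteers who meet the same negative-stool rule and sampling schedule but skip the wafer. With their positive fraction as c and the wafer group's as q, true detection is p = (q − c)/(1 − c), assuming independence. That won't settle any individual case.

Next time I'll ask for negative stools plus two gluten-free weeks, a cautious though untested interval. Any larger dose will come about four days after the wafer.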